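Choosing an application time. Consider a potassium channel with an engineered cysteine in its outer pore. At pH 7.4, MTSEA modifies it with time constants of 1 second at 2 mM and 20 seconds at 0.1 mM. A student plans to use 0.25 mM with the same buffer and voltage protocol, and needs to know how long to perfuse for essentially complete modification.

Twentyfold dilution lengthens this time constant a full twentyfold. That matters because millimolar reagent can nearly saturate a pore site, apparently when slow exposure of the cysteine limits the reaction. Dilution then has a disproportionately small effect, and a plot of τ against 1/C has a positive intercept. Here the intercept is zero, so ordinary bimolecular scaling applies. At 0.25 mM, τ = 1 second × (2/0.25) = 8 seconds. The student should perfuse for five time constants, or 40 seconds, to reach about 99% modification.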